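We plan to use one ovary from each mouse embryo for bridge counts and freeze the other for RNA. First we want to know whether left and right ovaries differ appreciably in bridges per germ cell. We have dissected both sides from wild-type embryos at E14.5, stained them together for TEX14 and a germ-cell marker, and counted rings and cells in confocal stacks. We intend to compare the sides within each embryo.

Every pair comes from one wild-type E14.5 embryo. A bridge enters the count only after acquiring TEX14, so observed bridges per cell equal actual bridges per cell multiplied by the labeled fraction. Dividing left by right cancels that fraction when the sides share it.

Cancellation fails across E12.5 and E14.5, when labeling climbs from about half to about 90%, and RacGAP counts are then needed. Here age and genotype match, and labeling should be nearly complete on both sides. Go ahead with the paired comparison, reporting TEX14-positive bridges per germ cell.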